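"This pheromone is barely attractive" is an easy misreading of control fly larvae that express a deactivated nerve-blocking toxin. The deactivated protein can itself dull attraction, possibly by harming cells indirectly. Both normal behavior and the full loss with active toxin are then underestimated.

In cell screens, a control RNA intended to silence nothing can depress a reporter, possibly through a chance sequence match. Test RNAs that depress it equally are scored as having no effect. Both controls quietly share the outcome being tested.

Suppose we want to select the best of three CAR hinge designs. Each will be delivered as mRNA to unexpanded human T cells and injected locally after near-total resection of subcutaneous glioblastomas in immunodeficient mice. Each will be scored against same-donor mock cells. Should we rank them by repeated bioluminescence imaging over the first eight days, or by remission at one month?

Every score depends on a reference presumed idle. Whatever that reference contributes is deducted from each candidate, compressing real effects.

| Field | Reference | Its own effect | What is hidden |
|---|---|---|---|
| Flies | Deactivated toxin | Less attraction | Full deficit |
| Screens | Control RNA | Less reporter | Expression loss |
| Tumors | Mock cells | Regression | CAR benefit |

Counting remissions could make all three designs look ineffective. And whereas a faulty RNA can be replaced, T cells are needed in this comparison, so the measurement has to change.

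Choose early imaging. Unexpanded mock cells can eliminate approximately 80–100% of these remnants, though evidence is limited and the cause undetermined. Make change in log signal across days 2–8 the primary endpoint. Consider expanding cells for about five days to lessen background remission. Two expanded doses act before controls begin regressing, but for unexpanded cells or single doses, verify that interval before ranking anything.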